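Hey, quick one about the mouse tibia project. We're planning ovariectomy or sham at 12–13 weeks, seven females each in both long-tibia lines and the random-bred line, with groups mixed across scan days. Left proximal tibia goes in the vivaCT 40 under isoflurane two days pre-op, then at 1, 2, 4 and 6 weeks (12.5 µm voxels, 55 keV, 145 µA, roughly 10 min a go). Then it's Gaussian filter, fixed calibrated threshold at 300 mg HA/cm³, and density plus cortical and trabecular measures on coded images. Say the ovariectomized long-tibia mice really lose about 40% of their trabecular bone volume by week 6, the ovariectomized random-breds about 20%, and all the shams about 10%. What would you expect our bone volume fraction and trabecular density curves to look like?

I'd expect the curves to separate clearly in the order of the real losses. With each mouse normalized to her own baseline, bone volume fraction should end near 60% in the ovariectomized long-tibia lines, 80% in the ovariectomized random-breds and 90% in the shams. You'll probably see little separation at week 1, the gap opening most by weeks 2 to 4, and some flattening towards week 6, while the shams drift gently down.

Trabecular density, taken over the whole compartment including marrow, should follow the same pattern, because it mostly reflects how much bone is in the region, though the percentages needn't match exactly. If you mean tissue mineral density within the thresholded bone, that should be much flatter, since ovariectomy removes bone far more than it changes the mineralization of what remains.

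The fixed threshold could drop some thinning struts as their edges blur into marrow. But mouse trabeculae are roughly 40 to 50 µm thick, or three to four of your voxels, and 300 mg HA/cm³ is well below the density of mineralized bone, so most will still be counted. That might shift the measured losses by a few points, which wouldn't erase or reorder a 40, 20 and 10% pattern. Every group also gets the same five scans, and mixing scan days keeps scanner drift from lining up with treatment, so the steeper decline in the long-tibia mice should show through.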